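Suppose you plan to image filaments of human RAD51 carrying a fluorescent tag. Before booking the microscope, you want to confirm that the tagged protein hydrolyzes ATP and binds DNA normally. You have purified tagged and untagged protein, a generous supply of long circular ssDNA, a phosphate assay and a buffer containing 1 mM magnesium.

**1. How much DNA should go into the ATPase comparison, and why?**

Use 6 μM nucleotides with 2 μM protein, which is 3 nucleotides per protomer. Adding far more seems a safe way to saturate both proteins, but under these conditions the wild-type rate passes through a maximum and then drops. A variant with little more than half the normal turnover can match wild type once DNA is in excess. A defect caused by your tag could be hidden in the same way.

At this ratio, measure initial rates over a range of ATP concentrations and fit v = Vmax[ATP]/(Km + [ATP]). Divide Vmax by 2 μM to obtain each protein's turnover.

**2. What would justify using more DNA?**

You would need a titration of both proteins. Hold each at 2 μM with 1 mM ATP, and supply 0, 1.5, 3, 6 and 30 nucleotides per protomer. Give every tube the same small amount of DNA storage buffer. Add higher points if rates are still climbing or your intended amount lies beyond the series.

If the untagged rate levels off and the difference between the proteins stays constant, excess DNA is acceptable for this construct within the tested range. If the untagged rate declines or the difference shrinks, compare them where untagged RAD51 is fastest.

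**3. If both proteins peak at the same DNA concentration, is binding normal?**

That does not follow. With 2 μM protein, the peak may simply mark where there is enough DNA to accommodate the protomers, so moderately weaker binding could escape notice. Run a gel shift and compare how much protein is needed to form complexes. Do not score the distance moved, since a tag can change mobility through its size or charge. Any claim about strand exchange needs its own assay too.

Book the microscope once the tagged protein matches untagged RAD51 both in kinetics at 3 nucleotides per protomer and in the separate binding test.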